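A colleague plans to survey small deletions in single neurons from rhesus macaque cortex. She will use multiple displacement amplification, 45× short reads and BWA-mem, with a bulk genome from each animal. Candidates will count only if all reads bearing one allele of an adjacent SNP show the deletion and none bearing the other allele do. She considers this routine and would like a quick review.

The requirement that all reads show the deletion needs testing. It is sound for point mutations, yet in human neurons under this protocol it removes some 30% of genuine, phaseable germline deletions. Whether macaque cells or somatic events suffer equally is an open question.

She should take deletions known from the bulk genome and measure their recovery in a handful of cells, both as planned and with one reference-looking read excused on the deletion haplotype. Her ban on deletion reads from the other haplotype should stay. In human neurons, excusing one read wins back about half the losses, but more false calls enter too.

That change therefore needs safeguards within each cell. She should reject candidates with over 40% inverted phaseable support or over 10% mean minor-allele reads at enclosed germline heterozygous SNPs, then require enough supporting reads to bring estimated false discoveries under 10%.

I recommend keeping her rule if the check shows little loss, and switching to the safeguarded one-read exception if it recovers substantially more.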